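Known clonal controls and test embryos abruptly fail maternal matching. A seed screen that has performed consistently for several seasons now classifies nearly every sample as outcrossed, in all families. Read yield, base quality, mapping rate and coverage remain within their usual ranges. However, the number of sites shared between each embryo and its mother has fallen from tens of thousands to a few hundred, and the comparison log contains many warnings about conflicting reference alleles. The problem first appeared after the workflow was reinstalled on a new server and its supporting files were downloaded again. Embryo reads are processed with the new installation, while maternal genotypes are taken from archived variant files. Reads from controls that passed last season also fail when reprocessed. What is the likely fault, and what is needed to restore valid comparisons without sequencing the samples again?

The reinstall almost certainly downloaded a different version of the reference genome. Embryos are now mapped to one set of coordinates while the archived maternal variants use another. Mapping still looks normal, but the few shared positions are mostly coincidental, which explains the conflicting alleles and failed controls.

To confirm, compare contig names and lengths in an archived VCF or BAM header with the new FASTA index, and compare sequence checksums if available. Then run bcftools norm with --check-ref w on a maternal VCF against the new FASTA. Widespread mismatches settle it.

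The simplest repair is to recover the exact original reference from the old server, a backup or the provider's archive. Rebuild its indexes, restore the matching masks and site lists, and remap the embryo reads. If you want the new assembly, remap and recall the mothers from their archived reads too. If only their VCFs survive, lift them over, dropping ambiguous sites and checking alleles afterwards. Don't force the reference alleles to match, since that leaves the coordinates wrong.

Rerun last season's controls first, checking that shared sites return to tens of thousands and that clones and known outcrosses separate. Then redo everything processed since the move. Have the workflow verify the reference checksum and return no call when too few sites are shared.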